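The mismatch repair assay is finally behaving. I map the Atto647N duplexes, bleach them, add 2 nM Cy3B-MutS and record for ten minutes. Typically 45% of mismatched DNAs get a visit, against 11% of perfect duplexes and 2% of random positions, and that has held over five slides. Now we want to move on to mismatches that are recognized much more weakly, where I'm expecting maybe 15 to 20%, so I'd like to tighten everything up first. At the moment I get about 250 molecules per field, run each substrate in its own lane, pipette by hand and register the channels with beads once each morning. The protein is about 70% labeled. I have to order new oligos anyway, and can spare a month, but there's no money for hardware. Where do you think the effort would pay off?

Spend the month on the 11% of perfect duplexes that get visits. With random positions at 2%, your surface is fine, and most of the background comes from the DNA construct itself. Some is genuine homoduplex binding, but any you remove will matter when the signal is 15 to 20%.

My first suspect is the mapping step. Atto647N is hydrophobic and can attract protein or possibly its label, and bleaching leaves remnants that may still stick. Bleaching can also generate reactive oxygen that damages nearby bases, which MutS may recognize. Test for damage before ordering by recording MutS on perfect duplexes first and mapping afterward, alongside your usual protocol. A red dye shouldn't need bleaching for you to see Cy3B. If the background falls, stop bleaching.

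To test the dye itself, order it on the free end with a unique restriction site about six bases in, well clear of the mismatch. Map at low power, digest in the chamber, wash, correct drift with beads and exclude spots still fluorescent, then add MutS. Your dyes may not stick, so compare cut and uncut perfect duplexes, and skip digestion if they behave alike. Alternatively, try a sulfonated dye such as Alexa Fluor 647, placed near the anchor and away from the mismatch.

The other likely sources are synthesis errors and free ends. Single-base deletions anneal into bulges, which are excellent MutS substrates, so look in your existing movies for a few perfect duplexes that get repeated or long visits. That pattern suggests defective or damaged molecules, whereas evenly spread visits suggest ends, dye or ordinary scanning. Order PAGE-purified strands, as short as practical, with one common labeled strand. If defects persist, deplete the control with MutS to confirm it, and consider plasmid-derived DNA. Add a digoxigenin just on the tethered side of the restriction site so you can test blocking the free end with antibody, remembering that this traps sliding clamps if ATP is present.

Then put the control in the same lane. Tether and map the perfect duplex at low power, add the mismatched one, and map again before any digestion, so both see identical protein. Compare arrival rates and dwell times as well as the fraction visited. Distinguishing 15% from 11% takes roughly 1,100 molecules per substrate, so collect that across at least three slides.

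I'd leave the 70% labeling, hand pipetting and morning registration alone, since five consistent slides show they aren't limiting you.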